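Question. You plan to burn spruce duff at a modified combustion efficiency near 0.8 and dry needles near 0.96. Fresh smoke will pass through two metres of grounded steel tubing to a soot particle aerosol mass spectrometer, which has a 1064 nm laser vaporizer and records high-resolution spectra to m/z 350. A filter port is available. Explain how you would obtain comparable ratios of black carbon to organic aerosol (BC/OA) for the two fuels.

Model answer. Electrostatic loss in the line is a minor concern, since the tubing is short and grounded. More important is that detection delivers intense energy to a mixture of easily altered compounds. Conditions chosen for one transformation act on anything susceptible, and the products are then mistaken for the target. Thus a chemist stripping ethyl groups from a phosphonate ester can unintentionally attach them to an amine in the same molecule, creating an impurity that travels with the product.

Here the laser is meant to vaporize existing soot, but probably also chars organics, which dominate the smoldering duff smoke. Counting every carbon cluster could overstate its BC about tenfold and obscure the contrast with the flaming needles.

I would therefore assign only C₁⁺–C₄⁺ to BC for both fuels. This boundary is empirical and rests on few burns. The familiar sum through C₅⁺ fails because C₅⁺ contributes most to the excess. After constraining C₁⁺ from C₃⁺ with the calibrant's ratio, I would calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), where CE is collection efficiency and RIE is the relative ionization efficiency for those same ions. I would divide by simultaneous laser-on OA, then compare with thermal-optical elemental and organic carbon from filters, as EC/(1.8 × OC).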